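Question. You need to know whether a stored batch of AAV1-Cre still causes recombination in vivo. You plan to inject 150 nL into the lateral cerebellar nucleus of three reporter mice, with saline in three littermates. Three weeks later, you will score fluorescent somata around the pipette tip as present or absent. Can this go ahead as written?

Model answer. Spontaneous reporter activation is the obvious concern, and the saline littermates cover it.

The readout is also a durable mark from an agent that can wander, and such marks can misidentify their source. In PET cell tracking, radioactive metal shed by dying cells collects in bone and mimics cell arrival. Likewise, this virus can infect parabrachial neurons, probably via the superior cerebellar peduncle, making reuniens and amygdala look like cerebellar targets.

That may well happen in these mice, but it misleads only someone assigning a projection to its origin. This test asks whether the batch works, and fluorescence absent from the controls requires active virus, wherever else some of it went. Run the plan unchanged and score the injection sites.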